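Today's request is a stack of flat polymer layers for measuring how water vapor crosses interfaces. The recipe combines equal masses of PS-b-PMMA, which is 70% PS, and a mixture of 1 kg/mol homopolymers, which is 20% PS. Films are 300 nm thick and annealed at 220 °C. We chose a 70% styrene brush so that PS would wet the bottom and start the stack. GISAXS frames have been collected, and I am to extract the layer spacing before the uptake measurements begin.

My layers may well be standing on edge. Total PS is 0.5 × 0.70 + 0.5 × 0.20 = 0.45, which suggests lamellae, but our wetting argument assumes neat copolymer. Such short chains probably seek the substrate. Flat layers would shut out the abundant PMMA homopolymer, whereas vertical ones admit both homopolymers. I therefore expect mostly vertical lamellae, even through 300 nm. I will look for in-plane peaks at integer multiples of the primary position, with no ring. Since the supporting evidence is narrow, I also want a cross section before anyone measures uptake.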